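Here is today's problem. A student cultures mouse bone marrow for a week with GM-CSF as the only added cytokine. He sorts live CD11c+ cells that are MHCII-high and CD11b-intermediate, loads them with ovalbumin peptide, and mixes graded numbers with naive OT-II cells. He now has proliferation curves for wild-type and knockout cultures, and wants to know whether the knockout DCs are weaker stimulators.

He should keep his gate and compare the curves as planned. That means plotting T cell division against DC number at the same peptide dose, checking viability and the wells without peptide, and treating each donor mouse as a replicate.

Some of you will want to purify further, so let us recall when that is needed. In marrow grown with FLT3L, about half of the MHCII-high cDC2 gate can consist of precursors bearing CD115 and CX3CR1. They take in plenty of antigen and do little for naive T cells. A genotype that simply left more of them in the dish would look like a genotype with defective DCs. There, you would sort cells lacking both markers and use CD83 to distinguish maturity.

Now look at what our student put in his medium. He used GM-CSF, and in that system the MHCII-high CD11b-intermediate fraction is already almost entirely mature DCs. If he consistently needs more knockout cells to get the same response, he can reasonably call them weaker stimulators.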